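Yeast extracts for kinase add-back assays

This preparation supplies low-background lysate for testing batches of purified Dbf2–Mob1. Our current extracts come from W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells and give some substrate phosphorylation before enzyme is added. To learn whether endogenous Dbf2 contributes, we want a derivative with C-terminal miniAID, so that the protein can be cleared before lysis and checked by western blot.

1. Install and sequence CDC14-TAB6-1 first. Without this dominant downstream bypass, the tag kills these cells even uninduced.
2. Add 3×miniAID at 25°C and confirm that dbf2-2 is retained. Do not try one repeat to avoid step 1, because it is also lethal.
3. Check that clones grow on galactose but fail on galactose plus auxin, since the bypass should leave them sensitive to degradation.
4. Time the harvest by western blot, because stalled growth does not prove depletion.
5. Make control extracts from bypass-carrying cells, as deregulated Cdc14 can alter phosphorylation.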